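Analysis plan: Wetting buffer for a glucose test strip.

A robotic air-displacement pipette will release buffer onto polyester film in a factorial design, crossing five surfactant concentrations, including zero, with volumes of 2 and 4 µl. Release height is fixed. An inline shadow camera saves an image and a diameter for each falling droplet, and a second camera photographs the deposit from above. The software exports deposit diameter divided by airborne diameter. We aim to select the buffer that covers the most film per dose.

The natural first analysis would be to compare the exported ratios. We will not select on them, because pipetted surfactant droplets can contain bubbles that increase airborne diameter without adding buffer. For a given footprint, a droplet that is one-quarter air scores about 9% too low. If bubbles become commoner with concentration, the ratio can decline while coverage improves, and replication will not remove that bias.

**Primary outcome.** Buffers will be ranked by wetted area A, measured directly from overhead images at one common time after settling. Each volume will be analysed separately, because the effect of concentration can depend on droplet size. We will report the area gained at each concentration step, with its confidence interval.

**Normalisation.** The reference diameter will come from liquid volume: Dₗ = (6V/π)^(1/3), giving 1.563 mm for 2 µl and 1.969 mm for 4 µl. Any dimensionless result will be √(4A/π)/Dₗ.

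**Screening.** We will inspect the shadow images for bubbles and flag droplets whose imaged diameter D₀ exceeds Dₗ by more than the scatter among surfactant-free controls. Their air fraction will be estimated as 1 − (Dₗ/D₀)³. If oversized droplets show no bubbles, we will weigh a batch to verify delivery.

**Missing photographs.** Where a deposit image is lost, we will multiply the exported ratio by that droplet's own D₀ to recover D, then approximate a circular footprint as πD²/4. Multiplying by the nominal diameter would retain the bias. Records that also lack D₀ cannot be used.

**Checks.** We will plot D₀, bubble frequency, A and the exported ratio against concentration. A rising D₀ alongside a falling ratio will cast doubt on the denominator. The ranking will be repeated with bubble-free droplets, since bursting bubbles can enlarge deposits.

**Scope.** Evidence for the bubble trend is qualitative and limited to one surfactant and leaf system, so our images must establish whether it occurs here. Strip performance needs separate testing.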